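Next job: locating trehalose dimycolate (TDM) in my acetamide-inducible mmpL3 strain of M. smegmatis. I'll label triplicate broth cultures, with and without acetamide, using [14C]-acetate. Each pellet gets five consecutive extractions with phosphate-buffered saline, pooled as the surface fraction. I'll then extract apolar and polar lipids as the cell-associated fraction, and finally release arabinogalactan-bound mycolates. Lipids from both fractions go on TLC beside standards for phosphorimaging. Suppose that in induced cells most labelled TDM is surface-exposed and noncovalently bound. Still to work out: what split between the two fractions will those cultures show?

The obvious expectation is that most labelled TDM from induced cells will appear in the surface fraction. However, that requires the wash to dissolve it. TDM carries two very long mycolate chains and is essentially insoluble in saline, so five PBS washes will remove little beyond shed fragments, however exposed it is. It will stay with the pellet until the organic extractions. I should replace PBS with a brief petroleum ether or hexane wash, checking that inner-membrane phospholipids stay behind. As written, nearly all the TDM will appear in the cell-associated fraction, mainly the apolar extract, with or without acetamide, and the split will not reveal its location.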